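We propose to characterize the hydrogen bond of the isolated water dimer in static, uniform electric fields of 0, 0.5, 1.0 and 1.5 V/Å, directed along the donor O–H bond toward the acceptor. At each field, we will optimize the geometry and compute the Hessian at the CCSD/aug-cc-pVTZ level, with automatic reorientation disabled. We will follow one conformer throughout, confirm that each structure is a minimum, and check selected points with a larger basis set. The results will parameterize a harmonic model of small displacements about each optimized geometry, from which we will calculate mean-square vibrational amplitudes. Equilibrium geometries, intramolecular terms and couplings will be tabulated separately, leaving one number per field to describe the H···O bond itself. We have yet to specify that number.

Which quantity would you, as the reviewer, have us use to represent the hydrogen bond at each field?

The number will sit in a harmonic model whose intramolecular terms and couplings are supplied separately, so it must be a curvature consistent with those terms. A binding energy, bond length or electron density cannot fill that place, and the intermolecular stretching frequency mixes stiffness with masses and other motions.

The attractive candidate is the relaxed, or local mode, force constant, which is the reciprocal of the H···O diagonal element of the compliance matrix. It does not depend on how the other internal coordinates are chosen, and it would suit a comparison of bond stiffness alone. However, it describes stretching while everything else adjusts, so it already contains the softening produced by the couplings. Placing it on the diagonal beside your tabulated couplings would count that softening twice, and I would expect inflated amplitudes. The unrelaxed constant does depend on the coordinates, but that is harmless here, because a complete, consistent matrix gives the same physical amplitudes in any valid set.

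Your basis checks and single conformer reasonably address basis error and accidental switching between structures. Orientation needs more thought. Routine vibrational analysis discards three rotations, yet in a field only rotation about the field axis is free. The other two become librations that can couple to the stretch. Moreover, disabling automatic reorientation does not prevent the dimer from physically turning during optimization. Its dipole does not generally lie along the donor O–H bond, so keeping that bond along the field will probably require a constraint, and your structures would then be minima only within it.

I would therefore use the unrelaxed diagonal H···O force constant, meaning the second derivative of the energy with respect to that distance with all other model coordinates fixed. I am confident of this choice for the coupled model you describe. Please define one complete, nonredundant coordinate set for all terms and fields, and apply the same explicit orientational constraint in the optimization, Hessian and amplitude calculation.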